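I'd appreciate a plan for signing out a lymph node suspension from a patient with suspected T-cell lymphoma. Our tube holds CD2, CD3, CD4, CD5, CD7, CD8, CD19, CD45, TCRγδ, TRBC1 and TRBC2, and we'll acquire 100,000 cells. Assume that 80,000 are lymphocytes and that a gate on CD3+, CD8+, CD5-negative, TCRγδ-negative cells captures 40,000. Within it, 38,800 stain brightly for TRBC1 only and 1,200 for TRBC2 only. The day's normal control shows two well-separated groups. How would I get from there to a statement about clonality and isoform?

You could read both straight from those counts. The results that need more work are those from tubes with TRBC1 as the sole isoform stain, where spurious dim subsets are common and reveal neither a clone nor its isoform. You have both antibodies in one tube, with unambiguous staining in a population chosen by other markers, so follow the standard analysis.

1. Keep your gate as it is. CD3, CD8, loss of CD5 and absence of TCRγδ identify the suspect αβ cells without reference to either isoform, which makes their isoform distribution a fair test.

2. Document the acquisition and control. Your 40,000 gated events far exceed the minimum of 200, and the control shows that the reagents distinguish the two groups.

3. Display the gated cells with TRBC1 on one axis and TRBC2 on the other. Take the count from each single-positive group.

4. Divide the TRBC2 count by the TRBC1 count. With your figures, 1,200 divided by 38,800 is about 0.03.

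5. Compare that ratio with the thresholds. A value below 0.18 indicates TRBC1 restriction, and one above 5.7 indicates TRBC2 restriction. Each corresponds to more than 85% of one isoform, and your population would be 97% TRBC1.

6. Work out the size of the clone. It would account for 40,000 of 80,000 lymphocytes, or 50%. Size helps with interpretation, because clones of uncertain significance typically make up around 5% of lymphocytes, while neoplastic clones tend to be far larger. The pathologist will combine this with the phenotype, histology and clinical history to reach a diagnosis.

7. Sign out the flow result from this tube. Describe a TRBC1-restricted, CD8+, CD5-negative αβ T-cell population comprising half of the lymphocytes in the suspension.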